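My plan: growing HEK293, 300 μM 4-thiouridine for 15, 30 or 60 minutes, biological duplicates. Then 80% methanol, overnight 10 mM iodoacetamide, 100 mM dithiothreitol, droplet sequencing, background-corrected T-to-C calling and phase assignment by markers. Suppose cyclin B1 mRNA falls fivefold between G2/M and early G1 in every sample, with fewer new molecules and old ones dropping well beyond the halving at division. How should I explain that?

Let's start with 100 cyclin B1 messages in a G2/M cell. Division leaves 50 per daughter, and we find 20, so we have a further 2.5-fold loss to explain. Fewer new molecules points to reduced synthesis, especially in the 15-minute pulse, when there is little time for decay. The missing old molecules must have been degraded.

We should ask whether ordinary decay could do that once transcription stops. A 2.5-fold loss takes about 1.3 half-lives. If the G2 half-life is a few hours, we would need roughly four hours or more, whereas losing that much within an hour or two of mitosis requires faster decay. Marker-based timing is coarse, so it limits the precision of our rate, but a loss already present in early G1 favours destabilization. We should also keep the counts on a per-cell scale, since library-size normalization already removes most of the halving.

Could 4-thiouridine itself create the pattern? High doses over long periods can disturb RNA processing and cause nucleolar stress. Here it would have to produce a large, phase-specific loss within 15 minutes and then get no worse by 60. That is unlikely, and the same fivefold fall at every pulse length argues strongly against it. Missed conversions are no better an explanation: they move molecules from the new pool to the old, but cannot lower the total.

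So we explain this as reduced cyclin B1 transcription together with degradation of existing mRNA around mitotic exit, most likely at an increased rate, on top of partitioning between daughters. This is separate from APC/C-mediated destruction of the protein. To size the two contributions, we fit synthesis and decay along the cycle using all three pulses, including division explicitly and without assuming steady state.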